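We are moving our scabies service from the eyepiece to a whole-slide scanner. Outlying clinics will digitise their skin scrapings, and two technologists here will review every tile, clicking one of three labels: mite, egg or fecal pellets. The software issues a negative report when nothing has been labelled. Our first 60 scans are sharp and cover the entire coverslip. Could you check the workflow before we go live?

What reaches your scanner has been scraped off with a blade, which severs mites and collects shells broken by hatching. Some positive scans will therefore show only remnants, and your software will call them negative if reviewers leave those unlabelled.

Add a mite fragment label for detached mouthparts, body pieces and legs, and an eggshell fragment label for split shells, halves, slivers and scraps. Teach both with reference images, and have both technologists check slivers and scraps. Let any accepted label make a scan positive, then report positivity with and without the new labels.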